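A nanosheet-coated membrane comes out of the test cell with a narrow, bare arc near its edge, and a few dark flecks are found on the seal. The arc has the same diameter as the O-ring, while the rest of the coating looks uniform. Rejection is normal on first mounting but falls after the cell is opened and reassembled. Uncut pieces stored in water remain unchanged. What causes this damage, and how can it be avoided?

The O-ring is almost certainly pulling or scraping the coating off. The matching diameter and flecks on the seal point to contact damage, while the intact stored pieces argue against instability in water. On first mounting, the seal covers the track it damages. After reassembly, the membrane sits slightly differently, so feed leaks through the exposed strip.

There are three likely contributors:

- The coating sticks to the rubber and lifts off on opening. Wet the seal before assembly, release the pressure fully, and ease the parts apart while wet.
- The seal slides as the cell is tightened or undone. Hold the membrane and seal still, and tighten any bolts gradually in a cross pattern.
- The seal presses too hard or unevenly, which would favour an arc over a full circle. Seat it flat, replace it if hardened or nicked, and tighten only enough to stop leaks.

To tell these apart, clamp a spare wet piece, open the cell without filtering, and inspect both surfaces. A clean print on the seal suggests sticking, smearing suggests sliding, and a deep groove suggests overtightening. On the damaged piece, a short dye run should preferentially mark the exposed track if the dye stains your support.

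The simplest remedy is to mount each membrane once and run the whole test series without disturbing the seal, flushing through the ports between feeds. Clean the flecks off the O-ring first, and disregard rejection measured after remounting.

If you must remount, put a thin PTFE or polyester washer between the O-ring and coating, check for leaks, and mark the orientation so everything returns to the same position. Should that fail, seal the membrane into a permanent foil tape and epoxy mask so the O-ring never touches the coating, and use the smaller exposed area to calculate flux. You may be able to rescue the damaged piece by cutting out its centre for a smaller cell.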